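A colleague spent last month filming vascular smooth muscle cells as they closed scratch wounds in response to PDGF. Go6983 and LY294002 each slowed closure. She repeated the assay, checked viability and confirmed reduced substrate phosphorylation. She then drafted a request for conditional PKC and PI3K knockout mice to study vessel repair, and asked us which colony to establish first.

Neither colony is justified yet. Both compounds reportedly affect L-type calcium channels, which these cells can express, so she could spend a year breeding mice for the wrong targets. Her checks would look equally good if the drugs inhibited their kinases while slowing migration through the channel.

One more culture experiment should guide the purchase. She should compare LY294002 with wortmannin at up to 1 µM, replenishing it and following phospho-Akt throughout closure. Go6983 likewise needs an unrelated partner with verified activity against the relevant PKC isoforms. Separate wells should receive nifedipine or diltiazem, with all drugs titrated with and without PDGF. PMA alone will test whether activating conventional and novel PKCs is sufficient, though it cannot establish necessity.

She should invest in a kinase only if independent perturbations agree. If wounds close normally despite its suppression, the original hit was probably off-target. Should both channel blockers slow closure, she needs channel knockdown and calcium entry measurements under the original drugs before redirecting the money, since blockers also have off-targets.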